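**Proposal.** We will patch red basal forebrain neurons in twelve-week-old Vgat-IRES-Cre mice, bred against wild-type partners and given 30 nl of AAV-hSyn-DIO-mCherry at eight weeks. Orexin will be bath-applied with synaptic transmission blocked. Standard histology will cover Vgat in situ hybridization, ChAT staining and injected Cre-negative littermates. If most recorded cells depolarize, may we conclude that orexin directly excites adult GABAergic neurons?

**Review.** Cell identity here rests on a genetic switch that never resets. Such switches can preserve traces of expression that ended in infancy, and this probably explains why a Vgat reporter cross can light up most local cholinergic neurons. Their responses could then pass for GABAergic ones. ChAT-Cre crosses, in contrast, usually match virus for specificity.

To preserve that history, though, the reporter must be present during development. Yours arrives at eight weeks, so earlier Cre activity has nothing to act on. With this approach, expect only a few percent of cholinergic neurons to be labeled.

The conclusion would be sound, and I request no additions. Specificity differs somewhat from lab to lab, so read your planned histology as usual, looking for Vgat in the red cells and essentially no label in the littermates. Keep the 30 nl injection and four-week wait as written.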